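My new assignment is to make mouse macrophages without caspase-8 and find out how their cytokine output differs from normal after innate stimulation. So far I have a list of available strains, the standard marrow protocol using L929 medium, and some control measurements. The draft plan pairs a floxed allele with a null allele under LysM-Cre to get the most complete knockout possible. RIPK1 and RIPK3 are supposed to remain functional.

What happens to a progenitor that deletes promptly? It still needs caspase-8 at that age, so it probably dies. With just one allele to excise, I might be selecting for cells in which Cre never worked, and then measuring their ordinary cytokines. Having two alleles to remove could buy enough time for maturation.

So I am changing two things together. The donors will be Casp8 flox/flox LysM-Cre, and recombinant M-CSF at 100 ng/mL will replace the undefined L929 supplement. Their Cre-negative littermates will be my controls. I will grow the cells for six days, replate them, and stimulate the next day.

Should I protect them with necrostatin-1 throughout, or cross out Ripk3? This combination should make that unnecessary, and either would erase much of the difference I am looking for.

My timing argument is only a hypothesis, and not every lab gets the same outcome. My first run will therefore establish cell counts and loss of caspase-8, by PCR and blot on day 7. Healthy-looking cells will not be enough.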